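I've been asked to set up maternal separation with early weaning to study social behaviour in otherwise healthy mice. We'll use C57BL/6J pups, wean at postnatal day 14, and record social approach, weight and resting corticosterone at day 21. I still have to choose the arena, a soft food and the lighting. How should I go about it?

Replacing an animal's natural food makes me responsible for every nutrient, and anything missing could masquerade as a treatment effect. Gut bacteria show almost no DNA synthesis in diluted faecal fluid until broth is added, probably because the fluid is too poor. If my milk replacement is similarly thin, I might mistake underfed pups for socially withdrawn ones, though that is only a suspicion.

The weight and hormone effects are firmer. Low-protein, vitamin-free recovery gel alone makes pups lighter and raises corticosterone, perhaps from malnutrition, while moistened chow keeps both near normal. I'll choose moistened complete chow, include unseparated pups weaned identically, and make behaviour primary. I won't expect even a scaled-down version of the gel's corticosterone rise.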